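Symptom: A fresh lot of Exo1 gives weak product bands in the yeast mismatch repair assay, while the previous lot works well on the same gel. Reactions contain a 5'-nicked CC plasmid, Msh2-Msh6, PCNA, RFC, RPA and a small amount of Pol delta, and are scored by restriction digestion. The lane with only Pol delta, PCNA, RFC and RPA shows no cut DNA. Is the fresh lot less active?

It probably is. Baselines become misleading when abundant Pol delta makes flap-bearing product by strand displacement, because Msh2-Msh6 in slight excess over PCNA suppresses that product and yield returns only with nuclease. Here the polymerase control is already empty, so there is no displacement background to suppress. Compare the lots in the usual way. Measure cut DNA as a fraction of each lane, subtract the blank, and titrate both lots at matched protein concentrations below saturation. If the fresh lot consistently needs more protein for the same yield, recheck its concentration and replace it if necessary.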